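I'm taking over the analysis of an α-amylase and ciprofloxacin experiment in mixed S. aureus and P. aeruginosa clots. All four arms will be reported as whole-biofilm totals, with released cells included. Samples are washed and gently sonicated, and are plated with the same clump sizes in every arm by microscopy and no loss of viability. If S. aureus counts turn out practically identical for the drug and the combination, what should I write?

A tie would worry me if the enzyme-treated samples reached the agar in smaller clumps than the others. Each clump makes one colony, so finer dispersal could cancel out extra killing, and α-amylase does raise S. aureus counts in detergent-homogenized clots.

Our samples, however, are plated with matching clump sizes. A colony represents about the same number of living cells in each arm, so I can make the usual comparison. If the totals tie, I'll write that α-amylase added no detectable benefit against S. aureus under these conditions.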